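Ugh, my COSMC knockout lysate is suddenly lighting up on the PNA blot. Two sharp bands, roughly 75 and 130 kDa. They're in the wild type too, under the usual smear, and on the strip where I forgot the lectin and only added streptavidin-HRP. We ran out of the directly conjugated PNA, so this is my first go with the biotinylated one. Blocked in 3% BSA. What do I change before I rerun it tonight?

Those are almost certainly endogenous biotinylated carboxylases, given your streptavidin-only strip: pyruvate carboxylase near 130 kDa, and the propionyl-CoA and methylcrotonyl-CoA carboxylase alpha subunits near 75 kDa. They don't suggest your knockout has reverted. Add a biotin block tonight:

1. After BSA, incubate with unlabeled streptavidin, about 10 µg/mL in TBST, for 30 minutes, then wash.
2. Add free biotin, about 50 µg/mL, for 15 minutes to fill the remaining sites, then wash thoroughly.
3. Probe with biotinylated PNA and streptavidin-HRP as before, including a no-lectin strip, which should now be blank.

An avidin/biotin blocking kit from a histology neighbor also works. If you can't get either, run a matched no-lectin blot at the same exposure and mark those two bands as background.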